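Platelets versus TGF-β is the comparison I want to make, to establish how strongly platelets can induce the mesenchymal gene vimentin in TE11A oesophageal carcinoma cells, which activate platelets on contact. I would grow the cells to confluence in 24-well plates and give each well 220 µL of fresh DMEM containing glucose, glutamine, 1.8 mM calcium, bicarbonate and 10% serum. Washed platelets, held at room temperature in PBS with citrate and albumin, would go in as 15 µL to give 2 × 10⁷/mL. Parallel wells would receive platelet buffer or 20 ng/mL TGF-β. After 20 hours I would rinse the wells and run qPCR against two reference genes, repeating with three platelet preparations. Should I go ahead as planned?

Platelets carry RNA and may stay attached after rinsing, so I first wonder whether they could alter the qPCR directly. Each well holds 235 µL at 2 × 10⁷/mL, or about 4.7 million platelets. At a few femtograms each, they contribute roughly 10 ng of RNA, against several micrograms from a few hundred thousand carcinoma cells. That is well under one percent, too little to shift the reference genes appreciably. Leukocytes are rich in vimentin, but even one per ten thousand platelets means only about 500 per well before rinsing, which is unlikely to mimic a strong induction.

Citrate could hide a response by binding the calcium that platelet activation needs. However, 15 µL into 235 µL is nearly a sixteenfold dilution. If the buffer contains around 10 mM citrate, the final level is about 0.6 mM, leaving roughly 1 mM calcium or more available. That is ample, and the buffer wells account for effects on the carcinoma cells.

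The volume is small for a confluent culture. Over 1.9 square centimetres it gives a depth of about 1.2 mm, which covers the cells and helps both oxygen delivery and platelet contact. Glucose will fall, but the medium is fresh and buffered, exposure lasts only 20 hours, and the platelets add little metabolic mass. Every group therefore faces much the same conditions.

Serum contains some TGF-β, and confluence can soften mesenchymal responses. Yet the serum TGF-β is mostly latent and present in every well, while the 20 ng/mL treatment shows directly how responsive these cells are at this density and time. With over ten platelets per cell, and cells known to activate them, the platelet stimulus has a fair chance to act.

Still, the aim is to learn how strongly platelets can act, and I have only shown that they have enough calcium. They are stored in citrate to keep them quiet, so might losing that protection matter before they reach a cell?

I could not predict the effect on vimentin from these details. It has been found experimentally that the calcium in DMEM can weaken induction, and that chelating most of it just before adding platelets improves the response. Early activation in suspension is the suspected reason. The useful range is narrow, with about 2 mM EGTA helping and anything above 3 mM almost eliminating induction.

So modify the plan by giving EGTA just ahead of the platelets, at a dose chosen from a small series between 0 and 3.5 mM. Treat the buffer and TGF-β wells identically, and reject any dose that alters their expression or loosens the monolayer. I am moderately confident of a gain, since support for it is slight, and the wells without EGTA will show its size.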